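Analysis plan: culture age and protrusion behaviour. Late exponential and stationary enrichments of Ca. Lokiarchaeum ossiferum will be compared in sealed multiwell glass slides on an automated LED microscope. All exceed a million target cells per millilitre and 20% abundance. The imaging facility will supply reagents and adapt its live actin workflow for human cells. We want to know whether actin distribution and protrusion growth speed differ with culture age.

The workflow was built for human cells, and its probe may scarcely label this archaeon. SiR-actin and FastAct_X are both very dim in Lokiarchaeum, so either could make cultures of both ages appear nearly devoid of actin. We will specify original FastAct, sold as SPY650-FastAct, and allow no substitution. Since this preference rests on qualitative evidence, a pilot well will confirm labelling of bodies and moving protrusions.

Every culture will fill paired uncoated wells, one with stock diluted 1:1,000 and one without. After anaerobic sealing, all wells will wait the same period, no less than three hours. The stage will revisit each field within 30 seconds, under anoxic gas at around 22 °C. Stained wells will receive 50 ms exposures at 640 nm, and their partners will be filmed in phase contrast. Bacteria and undyed cells must show no labelling.

Fluorescence will answer the distribution question. The speed comparison will use only undyed wells, because the probe slows growth by something like half. Speeds will be calculated as extension divided by duration from kymographs after cell-body alignment, with a stained-to-unstained ratio reported for each age.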